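With 5 mM magnesium-ATP in the recording pipette, expect only about a third of the native TRPM6/TRPM7 channel current to remain in mouse placental stem cells. Overexpressed channels reportedly resist this inhibition. The discrepancy is unexplained, but anyone planning from the overexpressed version will count on too large a signal.

Microscopists can be similarly misled by Dictyostelium amoebae. A protein that calls briefly at the centrosome, where microtubules are organised, may appear to stay throughout the cell cycle when overproduced. Whatever the mechanisms, both measurements miss a restraint that operates at natural abundance.

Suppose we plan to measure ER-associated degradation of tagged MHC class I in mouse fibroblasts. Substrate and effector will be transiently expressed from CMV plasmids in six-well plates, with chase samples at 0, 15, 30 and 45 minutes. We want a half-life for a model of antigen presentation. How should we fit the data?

Any fit will describe a protein supplied in bulk, while the model concerns ordinary amounts. Excess copies can outlast normal ones when the means of removing them are limited. Class I could overstay like the centrosomal visitor, and its half-life could transfer as badly as the channel's drug-like sensitivity to magnesium-ATP. The model would then understate degradation, however good the curve looked.

In HeLa cells, CMV-driven class I can remain largely undegraded despite binding abundant effector, probably because the cell's disposal pathway is saturated. Fibroblasts may cope better, so check before fitting. Express the substrate from a weaker promoter, trying SFFV U3 and verifying its strength in these cells, at 50 to 500 ng per well with total DNA constant. Run the CMV-driven substrate alongside, and keep the original design only if its fraction remaining matches that at the lower expression levels. If the fraction falls, work where it levels off, tune the effector afterwards, and fit the chase from those conditions.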